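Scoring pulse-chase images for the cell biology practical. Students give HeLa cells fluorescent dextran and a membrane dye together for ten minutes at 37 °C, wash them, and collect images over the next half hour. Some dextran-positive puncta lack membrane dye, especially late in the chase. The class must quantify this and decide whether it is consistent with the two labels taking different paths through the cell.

Joint loading on ice guards against staggered dye arrival where tracers must cross a cell wall. HeLa cells have none, so the warm pulse stands.

1. Check single-dye controls, bleaching and channel alignment, because imaging errors distort overlap.
2. Calculate the fraction of dextran puncta carrying membrane dye per cell, so heavily labelled cells do not dominate.
3. Plot that fraction against chase time, since sorting develops after entry.

A decline that survives the controls is consistent with membrane recycling while dextran continues towards lysosomes.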